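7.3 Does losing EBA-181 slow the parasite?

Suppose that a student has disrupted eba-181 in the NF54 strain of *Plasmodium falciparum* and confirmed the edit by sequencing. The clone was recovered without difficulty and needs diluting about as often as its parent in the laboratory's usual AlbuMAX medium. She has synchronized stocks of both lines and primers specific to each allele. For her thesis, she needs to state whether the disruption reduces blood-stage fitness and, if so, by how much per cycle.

The lines should compete in two media at once. An invasion-ligand knockout can nearly keep pace with its parent in AlbuMAX yet be rapidly displaced in human serum, so the routine medium alone may give false reassurance. The reason is unknown, and not every ligand need behave this way.

1. Supplement portions of one RPMI base with 0.5% AlbuMAX II or 10% non-immune, blood-group-compatible serum.
2. Pre-adapt each line separately to each medium for two cycles to reduce switching effects.
3. Seed replicate 5 mL cultures with equal numbers of rings, at 5% hematocrit and 1% parasitemia. Match erythrocytes, keep lots constant, feed daily and dilute regularly to 1%.
4. Determine the knockout fraction p with a calibrated assay at the start and after each of eight 48-hour cycles.
5. Plot quantifiable values of ln[p/(1−p)] against cycle for each well. The cost is the negative of the fitted slope.
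6. Report both costs and test the interaction between cycle and medium.

Confirm the outcome using a complemented line, fresh serum pool and second erythrocyte donor. A finding of no cost holds only for the media examined.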